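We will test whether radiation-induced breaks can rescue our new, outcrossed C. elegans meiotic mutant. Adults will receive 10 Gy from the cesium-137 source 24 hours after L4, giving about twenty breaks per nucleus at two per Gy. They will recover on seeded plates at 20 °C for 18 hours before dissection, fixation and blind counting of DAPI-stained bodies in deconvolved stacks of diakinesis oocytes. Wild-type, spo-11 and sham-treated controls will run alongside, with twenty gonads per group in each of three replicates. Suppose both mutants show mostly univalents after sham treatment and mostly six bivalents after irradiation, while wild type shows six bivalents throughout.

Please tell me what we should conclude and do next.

The natural reading is that the mutant lacks meiotic breaks but can turn supplied ones into crossovers. The main challenge is whether irradiation could instead overwhelm a downstream defect by giving an inefficient repair pathway many more chances. With hundreds of breaks, that would be a serious risk. Twenty, however, is only about three per homologue pair. If they fall randomly, roughly four nuclei in five receive at least one on every pair, so obtaining mostly six bivalents requires efficient conversion. A mutant that already made normal numbers of breaks, yet converted so few that it showed mostly univalents, should gain little from this dose.

Chromosome fusions could also lower the count of DAPI-stained bodies, but they would be unlikely to produce six well-formed bivalents repeatedly. Defective repair should tend to give fragments or clumps, while a failure of pairing or synapsis should leave univalents despite the added breaks. None of these matches the supposed result.

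Timing could have hidden a rescue if the oocytes scored at 18 hours had already been too advanced to form crossovers when irradiated. The rescued spo-11 control shows that the interval worked, and the sham groups exclude age and handling as explanations. What the counts cannot establish is whether endogenous breaks are absent, scarce or late. There is also a smaller possibility that SPO-11 cuts but its attached ends cannot be processed, a step that radiation breaks bypass.

You can conclude with good confidence that the mutant fails to supply usable meiotic breaks, most probably at their formation, and that its downstream crossover machinery is largely intact. The rescue needs no further doses. Move on to RAD-51 staining along unirradiated mutant, wild-type and spo-11 gonads, where few or delayed foci would support that reading and show how severe the shortage is.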